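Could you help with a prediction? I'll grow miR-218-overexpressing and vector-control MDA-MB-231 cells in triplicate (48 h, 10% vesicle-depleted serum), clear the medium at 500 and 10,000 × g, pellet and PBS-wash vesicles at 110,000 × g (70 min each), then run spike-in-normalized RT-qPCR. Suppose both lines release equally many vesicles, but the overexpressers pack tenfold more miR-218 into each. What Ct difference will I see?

A 110,000 × g pellet is not pure vesicles. It can also contain protein–RNA aggregates, and RT-qPCR will count any miR-218 they carry. To shrink your difference appreciably, though, that material would have to rival the control vesicles' miR-218 signal while failing to rise with overexpression.

That is unlikely here. The 10,000 × g spin removes debris and large aggregates, free Argonaute–miRNA complexes sediment poorly in 70 minutes, and the PBS wash dilutes soluble carryover. Depleting the serum reduces the main source of fixed background, while any aggregates from the cells should also carry more miR-218 in the overexpressers. Even a constant background equal to 20% of the control vesicle signal would only move the ratio from 10 to 8.5, or about a quarter of a cycle.

So expect the overexpresser samples to have a spike-in-normalized Ct **about 3.3 cycles lower** than the controls. Equal vesicle numbers with tenfold more miR-218 in each give tenfold more template, and log₂(10) is 3.32. If the controls came up at Ct 30, for example, the overexpressers would come up near 26.7, with the spike-in essentially unchanged.

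This assumes near-perfect doubling in each cycle; at 90% efficiency, the gap would be about 3.6 cycles. Pellet recovery will scatter your triplicates by perhaps a few tenths of a cycle, which is small beside the shift you are measuring.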